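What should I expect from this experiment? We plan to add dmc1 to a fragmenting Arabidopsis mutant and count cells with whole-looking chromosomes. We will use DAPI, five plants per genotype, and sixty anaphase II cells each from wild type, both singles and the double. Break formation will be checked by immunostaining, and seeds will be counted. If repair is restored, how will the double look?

You are inferring repair from appearance, which misleads when a defect has yet to meet the step that exposes it. In meiosis I, broken univalents can pass as whole, probably because sisters are still bound together.

Your cells, however, will be at anaphase II. The sisters will have separated, so that concealment no longer applies, and this is the right stage for judging repair.

Go ahead as planned. Rescue should give about as little fragmentation as dmc1 alone, with breaks still forming. Expect unequal groups of whole chromosomes, which reflect random segregation of univalents and should not be scored as breakage. For the same reason, seed set should approach only the low level of the dmc1 single mutant.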